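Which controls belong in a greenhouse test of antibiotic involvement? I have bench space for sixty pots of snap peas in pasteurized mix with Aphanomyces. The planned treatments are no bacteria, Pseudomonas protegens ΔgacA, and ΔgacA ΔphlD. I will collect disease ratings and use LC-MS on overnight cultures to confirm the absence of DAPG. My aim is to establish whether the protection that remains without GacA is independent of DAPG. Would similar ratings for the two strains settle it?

They would not. The treatment you most need is ΔgacA ΔphlA.

Your LC-MS will show what the cells make in that culture medium. Losing GacA cuts off phloroglucinol, the intermediate made by PhlD, but leaves enough activity to convert it into DAPG. Removing phlD as well leaves that conversion in place. In the strain where this is known, pea protection stays similar without phlD and weakens without phlA, so your present design could dismiss the pathway wrongly.

1. Delete phlA in frame in your ΔgacA parent. It is first in the cluster, but its reaction comes after PhlD's.
2. Divide the pots among the parent, both double mutants and the no-bacteria control, and run them together. This is the comparison that matters most.
3. Grow the three strains on potato dextrose agar containing 50 µg/mL phloroglucinol. Include solvent controls and phloroglucinol without bacteria. Don't substitute malonyl-CoA, the starting substrate, because it does not restore inhibition.
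4. Measure both DAPG and pathogen inhibition. Expect rescue in the parent and the phlD mutant, but not the phlA mutant. Any strain that produces when fed cannot be used to exclude DAPG. Failed rescue would make bypass less likely, though cells may behave differently in pots.
5. Interpret the ratings together. Weaker protection from both double mutants points to internal synthesis. No weakening in either means their own DAPG is probably dispensable there. Weakening only without phlA, together with the expected rescue, should make you suspect outside phloroglucinol.
6. For that last outcome, complement phlA, compare root colonization, and measure phloroglucinol and DAPG in the pots. Supply from the surroundings is unproven, and poor colonization or a stray mutation could give the same ratings.

Add the fourth treatment before sowing, and make no claim of independence from the phlD result alone.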